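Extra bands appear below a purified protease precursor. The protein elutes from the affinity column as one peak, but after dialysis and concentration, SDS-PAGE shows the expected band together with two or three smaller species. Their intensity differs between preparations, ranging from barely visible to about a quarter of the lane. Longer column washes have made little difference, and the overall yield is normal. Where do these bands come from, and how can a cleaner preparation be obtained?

The likeliest source is autoproteolysis during dialysis and concentration. A trace of precursor activates and cleaves its neighbours, and small differences in time, temperature and concentration produce large differences between preparations. A co-purifying host protease is the next candidate. Less likely, tagged fragments formed during expression co-elute and only become visible once concentrated.

To distinguish these, run equal protein amounts of fresh eluate, dialysed sample and concentrate. Quench with inhibitor or TCA before adding sample buffer, since proteases can cut during denaturation. Also incubate eluate overnight with and without an inhibitor of your protease. An inactive catalytic-site mutant is the decisive test if doubt remains.

1. If the bands grow faster at higher concentration and a selective inhibitor blocks them, suspect autoproteolysis. Work at 4 °C, replace dialysis with a desalting column, and stay below about 1 mg/mL. Choose a pH where the enzyme is inactive but stable, such as pH 3 for trypsinogen or near neutral for pepsinogen. Include a reversible inhibitor, such as 1 to 5 mM benzamidine for trypsin-like enzymes, and remove it before assay.

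2. If inhibitors of another protease class block them, or the inactive mutant is also cut, suspect a host protease. Add an inhibitor cocktail at harvest and 1 to 2 mM EDTA after any nickel step, unless your protein needs metals. Follow immediately with ion exchange.

3. If the bands are already in the eluate and do not grow, they arose during expression or lysis. Try shorter, cooler expression, or tag both ends and purify on each tag in turn.

For the next preparation, I would elute into inhibitor, desalt immediately, concentrate minimally and snap-freeze aliquots the same day. Mix between short concentrator spins to prevent protein building up at the membrane. If fragments persist, try ion exchange before size exclusion, because nicked protein often holds together and elutes at the intact size.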